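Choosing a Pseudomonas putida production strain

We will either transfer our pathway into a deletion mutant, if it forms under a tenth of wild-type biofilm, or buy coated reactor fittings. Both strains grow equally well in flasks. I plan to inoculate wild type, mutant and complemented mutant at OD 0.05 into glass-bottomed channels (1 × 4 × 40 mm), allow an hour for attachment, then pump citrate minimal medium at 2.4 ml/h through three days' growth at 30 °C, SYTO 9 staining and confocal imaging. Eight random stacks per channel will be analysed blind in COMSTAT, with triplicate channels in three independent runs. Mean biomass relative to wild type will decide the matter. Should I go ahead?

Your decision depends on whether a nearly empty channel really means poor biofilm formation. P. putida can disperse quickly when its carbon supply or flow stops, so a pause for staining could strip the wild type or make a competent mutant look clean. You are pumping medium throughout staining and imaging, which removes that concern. The reverse question matters just as much: is everything left in a channel really biofilm? That depends on whether the flow can remove cells that are merely resting on the glass. At 2.4 ml/h through a channel 4 mm wide and 1 mm deep, wall shear stress is only about one millipascal. Liquid a micrometre above the glass moves at roughly a micrometre per second, so settled cells and loose clumps may well stay put. SYTO 9 stains them, alive or dead, and COMSTAT counts them.

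This would add proportionally little to a thick wild-type film, but it could be much of a poorly adhering mutant's signal. A mutant with 6% of wild-type attached biomass and as much again lying loose would read about 12%, and you would buy fittings you did not need. Blinding and replication would preserve that bias. Its size is unknown, but your cutoff leaves little room for it.

Go ahead, but flush every channel identically with medium at 30 °C before staining. Set the rate and duration on spare wild-type channels, raising the flow until drifting cells disappear and biomass levels off without established structures tearing away. Then apply the one-tenth criterion to what remains.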